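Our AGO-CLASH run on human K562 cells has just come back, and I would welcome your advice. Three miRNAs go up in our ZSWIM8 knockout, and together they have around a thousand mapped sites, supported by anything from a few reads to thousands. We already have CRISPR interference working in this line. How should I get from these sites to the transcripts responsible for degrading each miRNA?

Keep the weakly supported sites in play. In mammalian cells, a large chimera count often just marks a well-expressed ordinary target that ligates easily. What usually distinguishes a trigger is strong pairing to the miRNA's 3′ end.

1. Add about 10 upstream nucleotides to each UTR or noncoding peak, and model the duplex.
2. Demand a perfect seed match and six or more consecutive pairs in the last 13 miRNA nucleotides. Reject anything with over seven consecutive mismatches after the seed.
3. Demand positive vertebrate phyloP for the seed match and, separately, for the 3′-pairing segment.
4. Give RNAhybrid the target and just the miRNA's 3′ region, and sort from the most negative energy. Let this order decide your choices.
5. Knock down about three candidates per miRNA, looking for two guides that raise the miRNA but not its passenger. Confirm by deleting the site, since knockdown hits can be false.

Expect most candidates to fail, and unconserved triggers to be missed. Other groups' results are mixed, so see where a known trigger such as CYRANO ranks for miR-7 before ordering guides.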